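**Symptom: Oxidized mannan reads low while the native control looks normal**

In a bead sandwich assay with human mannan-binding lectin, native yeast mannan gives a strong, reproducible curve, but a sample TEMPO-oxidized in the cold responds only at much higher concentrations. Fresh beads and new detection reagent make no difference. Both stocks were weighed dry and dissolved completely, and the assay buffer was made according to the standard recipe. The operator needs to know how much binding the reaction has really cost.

The usual response is to accept the result from standard 5 mM calcium buffer and blame damage to the polymer, but that lumps a reversible buffer effect together with lasting loss. Oxidized mannan can gain signal at 30 mM calcium or above while native mannan gains none, so a normal control does not clear the buffer. Nor does arithmetic. Submicromolar carboxylate cannot exhaust millimolar calcium, yet calcium may still act by associating locally, screening charge or changing the chain's conformation.

**Fix**

1. Set up three buffers containing 5, 30 and 100 mM CaCl₂, each with 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4. Never switch a tube to another level for washing or detection.
2. Rerun both mannans in all three, halving repeatedly from 100 ng/mL. The native control may be saturated near 3 ng/mL, so continue much lower.
3. Measure background in each buffer, and verify that binding disappears when EDTA exceeds calcium.
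4. Subtract background, select a signal below saturation, and find R, the oxidized concentration needed to reach it divided by the native concentration needed. When added calcium lowers R and leaves the native curve in place, the buffer explains part of the symptom.
5. Quote R from the lowest level at which it has stopped falling, together with the entire series. Try more levels if it has not settled. Expect incomplete recovery, and treat only the leftover gap as beyond calcium's reach.
6. To probe the cause, supplement the 5 mM buffer with 75 mM NaCl, matching the 30 mM buffer's ionic strength. If it helps equally, general screening is likely.

**If a gap remains**

Check molar mass by size-exclusion chromatography with light scattering before assuming cleavage. Cold oxidation can shift elution without appreciably shortening chains. Examine less oxidized samples too, because signal tends to decline with oxidation.

The mechanism is unsettled, and other lectin-polymer pairs need their own series. To predict behavior in the body, also assay near 1.2 mM free calcium.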